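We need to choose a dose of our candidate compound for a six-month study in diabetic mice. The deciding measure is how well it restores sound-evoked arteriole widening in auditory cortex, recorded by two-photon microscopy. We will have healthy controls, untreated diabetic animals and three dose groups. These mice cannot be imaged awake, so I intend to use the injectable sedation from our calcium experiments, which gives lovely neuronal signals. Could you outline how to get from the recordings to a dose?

Ordinarily one would reuse the calcium protocol and rank the doses, but if your injection contains chlorprothixene, that ranking could be mostly noise. This sedative can all but remove arteriolar dilation while wide-field neuronal responses look normal. With healthy controls barely responding, there is no visible deficit to rescue, and you could discard a useful compound. A longer stimulus will not fix it.

1. Settle the anaesthetic first. After brief induction, hold all five groups at about 1% isoflurane, without chlorprothixene premedication. Expect delayed dilation of preserved or greater size. Responses reportedly shrink above about 1.5%.
2. Pilot healthy, diabetic and treated animals. Support for this regimen is limited and other labs' findings are mixed, so verify that healthy dilation clearly exceeds fluctuations in silent trials. Wide resting vessels with weak responses point to excess isoflurane. Unusually quiet vessels with intact calcium point to vascular drug suppression.
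3. Wait for a steady resting diameter, locate the responsive cortex, and distinguish arteries from veins. Sample comparable diameters and depths in every group, because both affect timing.
4. Begin with 2-second bursts of 80 dB white noise. Use the anaesthetised pilot to set a window that captures the late peak and an interval that allows recovery.
5. From averaged trials, take 100 × (peak diameter − baseline diameter) / baseline diameter, then obtain one mean per mouse. Record baseline diameter, onset and peak time, since your compound might change these too.
6. Once a diabetic deficit is clear, calculate each dose's fractional rescue as (treated − untreated) / (healthy − untreated), with confidence intervals. Choose the lowest tolerated dose that meets a target you fixed beforehand.

That denominator is why the anaesthetic matters most, because suppression drives it towards zero. Describe your result as rescue under isoflurane, which does not establish that normal awake coupling has returned.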